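A mass spectrometrist would naturally assume that a sugar left on a protein keeps its effect. Yet in one antitrypsin variant, a fucose that favours binding to elastase stops helping once the tips of its sugar chain are trimmed. It probably works by positioning those tips.

A protein purifier may likewise trust clean trimers of gephyrin, a scaffold at synapses. In buffer, they form no lasting complex with a truncated version of their partner collybistin. Brain lipids or larger oligomers permit assembly, probably through an extra gephyrin self-contact. Both workers have tidied away something the interaction uses.

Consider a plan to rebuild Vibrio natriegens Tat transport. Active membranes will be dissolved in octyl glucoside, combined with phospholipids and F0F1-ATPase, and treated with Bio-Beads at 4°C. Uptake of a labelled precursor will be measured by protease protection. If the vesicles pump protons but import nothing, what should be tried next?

Dissolving and re-forming a membrane is itself a purification, since only some constituents return. The translocase may be present, like the fucose, while lacking lipid support, like gephyrin. Its silence could then prompt a fruitless detergent screen.

In E. coli, octyl glucoside is acceptable, but the glycolipid MPIase must be restored even to extracts of active membranes. Its hydrophilic glycan probably explains its poor recovery. Whether Vibrio shares this requirement is unknown, but it is a sensible first test.

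Fuse the proteoliposomes with liposomes containing purified E. coli MPIase and diacylglycerol, using three rounds of freezing, thawing and sonication, to reach 5% of final phospholipid for each. If MPIase supplies what is missing, these should outperform vesicles given diacylglycerol alone. Measure protected full-length precursor as well as mature protein, because imported molecules may retain their signal peptide.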